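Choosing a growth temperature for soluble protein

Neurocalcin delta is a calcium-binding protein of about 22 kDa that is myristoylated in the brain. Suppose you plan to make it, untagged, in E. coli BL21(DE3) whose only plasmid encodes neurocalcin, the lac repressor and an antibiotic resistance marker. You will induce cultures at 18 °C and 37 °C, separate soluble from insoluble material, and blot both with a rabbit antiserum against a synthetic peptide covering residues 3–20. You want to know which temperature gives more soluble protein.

A band reports only those molecules whose epitopes the antibody can bind. Acylation that depends on Gly2 can hide an intact protein from a serum raised against an unmodified N-terminal peptide, as it does with short Plasmodium calpain fusions made in parasites or human cells. For that to happen, the host has to attach the lipid.

This host does not. E. coli has no N-myristoyltransferase, and the plasmid supplies none. It also lacks the enzymes that palmitoylate cysteines near a myristoylated glycine in eukaryotes. The neurocalcin in every fraction is therefore unacylated, like the immunizing peptide, and an ordinary blot answers the question.

1. Harvest the same quantity of cells from each induced culture, judged by optical density multiplied by volume. Collect a matching uninduced sample.
2. Resuspend the pellets in equal volumes of cold lysis buffer with protease inhibitors, and sonicate on ice. Save a little of each total lysate.
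3. Centrifuge at about 16,000 × g for 20 minutes at 4 °C. Collect each supernatant, and resuspend its pellet in the same volume.
4. Heat the samples in SDS sample buffer, and run equal volumes on a 15% gel.
5. Transfer to nitrocellulose, stain with Ponceau S to record loading, and block with 5% milk.
6. Probe with the peptide serum at its working dilution, wash, and apply an anti-rabbit secondary antibody. Wash again and take an unsaturated image.
7. Subtract background and measure the neurocalcin bands. The supernatant signal gives the relative soluble yield, and supernatant ÷ (supernatant + pellet) gives the soluble share.

Read a faint supernatant band as little soluble protein, and grow the large culture at the temperature that gives the stronger supernatant band.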